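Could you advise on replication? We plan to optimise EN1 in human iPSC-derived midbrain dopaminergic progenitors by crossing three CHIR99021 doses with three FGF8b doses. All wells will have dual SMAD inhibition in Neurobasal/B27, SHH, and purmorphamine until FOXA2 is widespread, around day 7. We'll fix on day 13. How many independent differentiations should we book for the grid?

Before counting runs, look at the input that you stop on the strength of an early readout. A first step can be complete while later ones still need the treatment. Chemists heating canadine to make berberine see the starting material disappear long before product peaks, probably because intermediates linger, and stopping then forfeits most of the yield.

Widespread FOXA2 is your vanished starting material. It doesn't establish that Hedgehog stimulation has finished its work. Continued purmorphamine can markedly increase EN1-positive cells with no change in FOXA2, LMX1A or OTX2 percentages, although the evidence is limited and the mechanism untested. Your whole grid could run low, and replication would merely convince you that the line patterns poorly.

Book at least three differentiations for duration first. Compare day 7 withdrawal with 2 µM purmorphamine from day 1 to fixation, holding SHH, CHIR, FGF8b and harvest day constant. Count EN1/LMX1A double-positive cells among all nuclei, confirm FOXA2 and OTX2, and run your grid on the schedule that consistently wins.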